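Counting tumour cells in blood means picking out a handful among millions, usually by staining a protein called cytokeratin. Antibodies carrying their own dye look dependable when tried on cells packed with it. They miss most cells that make only a little, and the successful trial gives no hint of the undercount.

Microbiologists can be similarly reassured. Removing tryptophan from the medium stalls Chlamydia and activates its starvation genes. Yet another response, loss of RNA from the far end of a particular gene, appears only with harsher treatment, probably because it requires greater scarcity. The mechanisms differ, but in each case an easily obtained positive lends false authority to a negative.

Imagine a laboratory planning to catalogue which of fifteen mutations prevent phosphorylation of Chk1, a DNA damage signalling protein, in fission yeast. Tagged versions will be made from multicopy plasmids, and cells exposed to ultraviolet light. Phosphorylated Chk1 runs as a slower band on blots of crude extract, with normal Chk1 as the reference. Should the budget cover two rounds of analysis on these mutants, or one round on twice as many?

Normal Chk1 offers the same limited comfort as the bright cells and the starvation genes. When the gene is present in many copies, proportionally less protein moves into the slow band, and a mutation can thin that band to invisibility. The bigger catalogue could therefore list weakened responses as abolished, though the evidence is too thin to say how many. As with the tumour cells, the answer is a more sensitive measurement, rather than the harsher treatment that Chlamydia needs.

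The laboratory should pay for two rounds, since a missing shift cannot prove a mutant unphosphorylated. For each apparent negative, it should capture Chk1 with anti-tag antibody from about 10 mg of extract, then blot for phosphorylated serine 345 and, separately, for the tag. Any reproducible damage-induced band counts. "No detectable S345 phosphorylation" belongs in the catalogue only when that band is absent, normal Chk1 responds, similar amounts are recovered, and the nonphosphorylatable S345A and empty-vector controls stay blank.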